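What remains after a partial removal can cause trouble that a fuller removal cures. You may remember this from yeast display. A receptor's outer portion, cut off at the membrane, can barely reach the cell surface, yet trimming another short hydrophobic stretch improves matters greatly. That remnant probably makes the protein aggregate. I thought of it on reading your plan.

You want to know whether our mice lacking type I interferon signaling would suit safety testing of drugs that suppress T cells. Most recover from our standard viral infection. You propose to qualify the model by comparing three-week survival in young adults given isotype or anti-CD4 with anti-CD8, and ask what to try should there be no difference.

You would be sampling only the deepest cut, where no remnant is left to misbehave. Your doubly depleted mice resemble the fully trimmed receptor, and mice retaining one subset resemble the troublesome longer version, though only in pattern. You might discard as insensitive a model that is very sensitive to lopsided suppression.

For unknown reasons, such mice can survive the loss of both subsets better than the loss of either. Not every laboratory's model does this, so find out before changing yours. I would include anti-CD4 alone and anti-CD8 alone from the first run, with about 25 mice in each of the four groups to catch large effects. Weigh them daily and assay tissue virus at three weeks, under continued depletion, because even the combined group may recover slowly and retain more virus.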